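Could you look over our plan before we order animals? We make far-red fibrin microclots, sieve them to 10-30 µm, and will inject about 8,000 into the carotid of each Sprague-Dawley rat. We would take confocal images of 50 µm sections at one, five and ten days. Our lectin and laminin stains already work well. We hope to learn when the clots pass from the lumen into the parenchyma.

I would move the fibrin work into the first day. Your schedule suits persistent particles, whereas these clots may be undetectable anywhere in a rat's sections by your first collection.

Begin with a pilot harvested right after injection and at 1, 3, 6 and 24 hours. Support for such rapid loss is slim, and preparation may matter as much as species, so you need your own curve. The first harvest also confirms that the far-red label withstands processing.

Spike the suspension with a small, fixed number of green polystyrene beads, and drop animals in which hardly any arrive. Count both colors in the same sections. Divide each time's clot-to-bead ratio by the starting ratio to estimate the fraction left, remembering that fragments can inflate it.

Run the main experiment while clots are still numerous, using your two stains to locate them. Disappearance alone will not show that they crossed the wall.

For the later dates, use 15-25 µm beads. Expect roughly half to be leaving or outside after a week, a figure you cannot apply to fibrin.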